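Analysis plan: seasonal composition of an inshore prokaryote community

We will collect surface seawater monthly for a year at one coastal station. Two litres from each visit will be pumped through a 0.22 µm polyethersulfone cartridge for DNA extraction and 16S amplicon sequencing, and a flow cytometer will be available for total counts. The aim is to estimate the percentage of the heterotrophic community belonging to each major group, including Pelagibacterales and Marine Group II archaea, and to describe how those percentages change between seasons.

The cartridge alone would give biased percentages. Approximately a tenth of heterotrophic prokaryotes in such water pass through it. They are smaller on average, and relatively rich in Pelagibacterales, Actinomarina and Marine Group II archaea, so those groups are underrepresented on the membrane. Deeper sequencing of the same extract would not restore their share. We will therefore analyse two fractions.

1. At every visit, we will catch the cartridge's outflow in a clean vessel and set aside a little for counting. Cells in the remainder will be collected on a 0.1 µm filter.

2. We will count stained whole water, fresh outflow and a cell-free blank under identical settings able to detect small, dim cells, excluding cyanobacteria by their pigment fluorescence. Passage depends on membrane material, so counts will come from our own cartridges at the full sampling volume.

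3. The passing fraction will be f = (outflow − blank)/(whole water − blank). An outflow count that does not exceed the blank will be treated as negligible passage. If a visit lacks counts, we will use f = 0.12 and mark the value as assumed.

4. Both filters will be extracted and sequenced by the same procedure. After removing cyanobacterial and organelle reads, we will calculate each group's proportion within each fraction.

5. We will combine the proportions as P = (1 − f) × R + f × S, where R is the group's proportion on the cartridge and S is its proportion on the finer filter. For illustration, R = 0.20, S = 0.50 and f = 0.12 would give about 0.24. Simply averaging the two libraries would give 0.35, because it lets a small minority of the cells supply half the answer.

Seasonal comparisons will use the count-weighted values of P, with each month's f reported beside them.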